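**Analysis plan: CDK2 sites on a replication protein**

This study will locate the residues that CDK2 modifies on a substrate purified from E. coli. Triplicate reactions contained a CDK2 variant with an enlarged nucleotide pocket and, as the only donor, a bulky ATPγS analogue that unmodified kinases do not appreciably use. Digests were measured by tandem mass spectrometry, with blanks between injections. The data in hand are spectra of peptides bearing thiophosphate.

Bacterial substrates can show intermittent ordinary phosphosites without added kinase, which normally makes replicated substrate-plus-ATP controls necessary for attribution. Here the measured mark is thiophosphate, which the host does not supply, from a donor that only the engineered enzyme uses effectively. We will therefore follow the standard analysis, filtering at a 1% false discovery rate and assigning well-localised thiophosphate sites found in all replicates to the CDK2 variant. Because reports of background are inconsistent, we will check for ordinary phosphate in a separate search and leave any such sites unattributed.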